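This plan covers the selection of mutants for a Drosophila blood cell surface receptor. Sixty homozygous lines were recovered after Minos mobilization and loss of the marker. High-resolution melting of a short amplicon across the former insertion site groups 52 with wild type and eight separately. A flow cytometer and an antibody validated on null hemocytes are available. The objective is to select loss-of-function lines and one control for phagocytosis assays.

All 60 lines will undergo antibody staining and cytometry first, because complete excision with intact exons can still leave no detectable protein. A wild-type melt curve justifies neither discarding a line nor using it as a control.

With S as background-subtracted mean fluorescence, residual signal is (S_line − S_null)/(S_control − S_null). Lines reproducibly below the range of controls will be tested for complementation over a deficiency, then sequenced across the whole locus, including introns, against the parent. The control must show normal protein and phagocytosis. How often such alleles arise is unknown, and this screen will check our collection.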